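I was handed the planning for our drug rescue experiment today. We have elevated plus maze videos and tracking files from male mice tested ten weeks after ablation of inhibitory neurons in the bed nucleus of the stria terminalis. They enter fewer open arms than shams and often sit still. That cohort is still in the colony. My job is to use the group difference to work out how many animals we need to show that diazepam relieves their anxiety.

I should get synchronized video and EEG on the maze before calculating any sample size. This ablation can produce epilepsy within one to two months, probably by disinhibiting the posterior basolateral amygdala, and unfamiliar places appear to set off attacks. Our sitting mice could be seizing or recovering. Diazepam also suppresses seizures, so even a convincing rescue might say nothing about anxiety.

I will start by checking the colony records for unexplained deaths and having the footage, transfers included, scored blind. The modified Racine scale gives 1 for facial movements, 2 for head nodding, 3 for clonus of one forelimb, 4 for bilateral clonus with rearing, 5 for falling and 6 for death.

Clean footage would leave subtle seizures unchecked, so shams and ablated mice both need frontal and parietal screws, referenced over the cerebellum and sampled at 1 kHz. I want several home-cage days, then unbroken recording as each mouse is carried to a maze in an unfamiliar room and tested. That last stretch matters most, because it supplies my effect size.

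Next I will set detection thresholds from baseline and sham traces and inspect every motionless bout for spikes. A high-amplitude discharge followed by flattening marks a generalized seizure. I will report incidence by group and calculate open-arm exploration twice, once from the whole session and once omitting each seizure and its aftermath until the EEG recovers.

If the difference disappears, I have no sound anxiety effect to plan around. If it persists, chronic epilepsy could still explain it, and a brief clean recording could miss sporadic or deep events. I would then propose acute reversible inhibition or earlier testing, keeping the EEG because neither is known to be seizure-free.

The evidence is narrow, and I cannot say how much seizures shift maze scores. Meanwhile, my plan will describe an ablation effect, possibly caused by seizures.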